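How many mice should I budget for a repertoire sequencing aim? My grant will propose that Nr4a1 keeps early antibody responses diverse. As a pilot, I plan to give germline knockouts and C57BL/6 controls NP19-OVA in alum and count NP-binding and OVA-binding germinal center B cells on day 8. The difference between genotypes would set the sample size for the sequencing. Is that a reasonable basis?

Change the immunogen first, or you will be budgeting around an effect near zero. With NP19-OVA, OVA binders make up less than about 2% of germinal center B cells, and these knockouts look normal. The leading explanation for that imbalance is the extra avidity that closely packed haptens give NP-specific cells, though covered OVA epitopes could play a part too.

Run the pilot with two lighter conjugates. NP9-OVA puts NP ahead while keeping a substantial OVA minority, and NP3-OVA puts OVA ahead. Give separate groups of each genotype 100 µg intraperitoneally, mixed 1:1 with alum. On day 8, stain spleens with NP-PE and fresh OVA tetramers, and record both frequencies, their ratio and germinal center size per mouse.

Germline loss of Nr4a1 widens the lead of whichever specificity is winning. That reversal between conjugates is what supports your argument about diversity, since a shift toward NP alone could reflect extra NP-specific precursors.

Write the aim around NP3-OVA and NP9-OVA, and base your mouse numbers on the shift and scatter under each.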